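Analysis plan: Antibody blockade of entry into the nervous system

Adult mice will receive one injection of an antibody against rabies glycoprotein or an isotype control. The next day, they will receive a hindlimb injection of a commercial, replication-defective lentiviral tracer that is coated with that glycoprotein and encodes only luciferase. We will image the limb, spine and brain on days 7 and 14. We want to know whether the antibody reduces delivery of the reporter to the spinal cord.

The usual first choice is to compare day 14 spinal signal between groups, and that is appropriate here. Early scans mislead when replicating virus outlasts a single antibody dose and rebounds weeks later, making months of follow-up necessary. This tracer cannot replicate, so no infection can rebound. We will therefore compare log-transformed signal using Welch's t-test, report the geometric mean ratio with its 95% confidence interval, and finish on schedule. Antibody results vary between labs, so readers should verify the effect with their own reagents.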